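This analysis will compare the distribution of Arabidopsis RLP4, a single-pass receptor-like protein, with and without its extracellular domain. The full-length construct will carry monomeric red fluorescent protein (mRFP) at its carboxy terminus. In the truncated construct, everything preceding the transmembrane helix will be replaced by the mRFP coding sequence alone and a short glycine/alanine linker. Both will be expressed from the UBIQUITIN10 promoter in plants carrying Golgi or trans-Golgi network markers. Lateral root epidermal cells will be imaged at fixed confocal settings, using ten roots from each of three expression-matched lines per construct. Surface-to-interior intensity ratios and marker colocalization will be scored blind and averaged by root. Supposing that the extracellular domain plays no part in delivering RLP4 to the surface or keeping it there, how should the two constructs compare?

Consider each protein as it leaves the ribosome. Full-length RLP4 first presents its amino-terminal signal peptide, which directs it to the endoplasmic reticulum (ER). The extracellular domain enters the lumen, the transmembrane helix stops transfer, and the tail remains in the cytosol, where trafficking machinery can read it.

The truncated protein begins differently, because replacing everything before the helix also removes the signal peptide. Its mRFP emerges into the cytosol and starts folding before any targeting sequence appears. The helix may still insert, as a signal anchor or after translation, but a large folded domain is unlikely to cross the membrane. Most inserted molecules should therefore be inverted, with mRFP in the cytosol and the native tail in the lumen, hidden from sorting adaptors. Uninserted molecules may remain cytosolic or be degraded. This affects essentially every molecule, and matching expression cannot correct it.

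Moving the tag could also disturb transport in itself, but that is a smaller concern, since monomeric RFP generally travels through the secretory pathway well when it follows a signal peptide.

The constructs are therefore unlikely to match, even if the extracellular domain is dispensable. The truncation will probably show a lower surface-to-interior ratio, with ER or cytosolic signal and altered marker colocalization, falsely suggesting that the domain is required. Any protein reaching the surface would probably be inverted. The construct should be rebuilt as signal peptide, mRFP, linker, helix and tail, ideally alongside a full-length control tagged after its signal peptide. Only then should similar distributions be expected.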